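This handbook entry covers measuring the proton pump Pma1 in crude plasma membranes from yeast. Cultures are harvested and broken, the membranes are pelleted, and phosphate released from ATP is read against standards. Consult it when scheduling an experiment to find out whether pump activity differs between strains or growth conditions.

1. Assay on the day of preparation, using unstarved cells. Losing about 80% to glucose starvation and about half the remainder to frozen storage can erase the signal, glycerol notwithstanding.

2. Include uninhibited, 400 µM vanadate and 40 µM oligomycin wells, because vanadate alone can make background look like Pma1.

3. Deduct oligomycin-sensitive activity from vanadate-sensitive activity, since the former can account for all of the latter. Oligomycin-resistant transporters invalidate this correction.

4. Record differences within replicate scatter as undetectable and prepare fresh membranes, because incubating longer also raises background.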